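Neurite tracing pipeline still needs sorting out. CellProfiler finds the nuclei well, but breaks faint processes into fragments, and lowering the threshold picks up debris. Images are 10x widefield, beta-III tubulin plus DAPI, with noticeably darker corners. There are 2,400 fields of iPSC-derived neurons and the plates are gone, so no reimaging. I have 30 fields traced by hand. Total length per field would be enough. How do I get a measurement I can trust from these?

Correct the illumination, then detect neurites by shape before thresholding. Uneven lighting and reliance on brightness alone probably explain most of the fragmentation, and both are fixable with these images. First split your traced fields into 15 for tuning and 15 for a final test, each spanning sparse, dense and dirty examples.

Run CorrectIlluminationCalculate across all images for each plate and channel, with heavy smoothing, then divide by that function. Check that the corner background now matches the centre. Next apply EnhanceOrSuppressFeatures with Neurites and Tubeness, starting at a scale of 1 to 2 pixels. Keep the threshold fixed within each staining batch, since automatic per-field thresholds shift with culture density.

If faint stretches still drop out, use hysteresis thresholding in scikit-image, which keeps dim pixels only when they connect to bright ones. Start with the low threshold at half the high one. Close gaps of 2 to 3 pixels, discard small, round objects, and mask out cell bodies grown from your nuclei. Skeletonise, prune spurs under about 5 pixels, and measure path length with Skan, because counting pixels underestimates diagonals. Small remaining breaks hardly affect total length, so don't chase perfect continuity.

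If debris still gets through, train an ilastik pixel classifier on neurite, soma, debris and background using the corrected tuning images, then threshold and skeletonise its neurite probability map.

Freeze the settings and plot automated minus manual length against their mean for the test fields. Agreement within roughly 10 to 15% is a reasonable target, but it matters more that the error doesn't track treatment or density. Inspect about 50 overlays from the full run, exclude blurred fields blind to condition, and average by well, reporting nuclear counts alongside length.

Should automation still fail, count neurite crossings on a square grid over a random subset of fields. Crossings multiplied by grid spacing and π/4 gives a sound length estimate.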